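A proteasome biochemist would expect that clipping the last residue from a three-residue docking tail disables it. Yet yeast proteasomes with the Rpt2 tail clipped withstand a challenge that separates those lacking all three residues, possibly because the stump still grips. A part that has been damaged is easily mistaken for one that is gone.

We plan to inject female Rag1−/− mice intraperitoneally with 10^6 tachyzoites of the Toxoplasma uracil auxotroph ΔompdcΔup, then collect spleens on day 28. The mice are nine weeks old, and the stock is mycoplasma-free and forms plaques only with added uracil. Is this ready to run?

Here too, a defect is being counted as total, although a small remainder can matter. The auxotroph is the clipped tail, and its remaining grip is its ability to scavenge uracil. Probably by that route, it multiplies without reverting in mice lacking T and B cells. Expect about tenfold expansion by day 12 and death on days 14–21, before any spleens are collected. Revise the plan as follows.

1. Wash the stock twice, alongside cps1-1, an auxotroph these mice reportedly tolerate.
2. Infect fibroblasts, then supply zero uracil or twofold steps from 0.25 to 512 µM.
3. Count parasites in 50 vacuoles per culture at 32 hours. Expect growth to begin near 1 µM, against 32 µM for cps1-1.
4. Choose the more stringent strain, and pilot the dose for four weeks with wild-type controls and humane endpoints.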